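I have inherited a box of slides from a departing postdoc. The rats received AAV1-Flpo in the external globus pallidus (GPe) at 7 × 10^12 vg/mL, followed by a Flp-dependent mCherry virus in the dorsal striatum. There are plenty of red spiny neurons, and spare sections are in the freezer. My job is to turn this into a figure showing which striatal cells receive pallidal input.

Striatum projects massively back to GPe, and AAV1 also travels retrogradely. This preparation nevertheless appears to label mainly recipients, though reports from other labs are mixed, so I must check ours. GPe boutons strongly favor matrix, whereas GPe-projecting neurons are equally dense in striosomes. I'll stain for mu-opioid receptor and calculate matrix/(matrix + striosome) per rat from adjacent, equal areas. I'll do likewise for separately labeled GPe boutons and for cells filled by FluoroGold from GPe. Red cells matching FluoroGold, near one half, would suggest retrograde uptake. A strong shift toward the boutons would justify "putative recipients."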